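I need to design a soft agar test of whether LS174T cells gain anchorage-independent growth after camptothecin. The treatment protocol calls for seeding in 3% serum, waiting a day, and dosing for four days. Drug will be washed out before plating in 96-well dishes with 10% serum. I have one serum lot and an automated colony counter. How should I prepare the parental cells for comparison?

Variation between serum lots would be most people's first concern, but I have only one.

My real choice is what past to give the reference cells. Growth conditions leave physiological traces that equal numbers and fresh medium may not remove. Acinetobacter diluted to a fixed density makes much more biofilm if its starter stood still than if it was shaken, probably because signals between cells accumulated.

My starter is the five-day culture. Parents taken from a well-fed stock could hide the drug's effect, while parents sharing the reduced serum could exaggerate how much the survivors have gained.

I need both, because LS174T forms few or no colonies after five days in 3% serum, even in agar with 10%. The mechanism and duration are unknown, so I cannot count on a brief recovery. I will seed vehicle and drug arms directly in each of 3% and 10%, on the same schedule. After harvesting all four into 10%, I will plate triplicates of 5,000 viable cells in 100 µL of 0.35% agarose over 50 µL of 1%.

At two weeks I will subtract vehicle from treated efficiency at each serum level. If survivors surpass only the low-serum parents, I will report a gain limited to that condition.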